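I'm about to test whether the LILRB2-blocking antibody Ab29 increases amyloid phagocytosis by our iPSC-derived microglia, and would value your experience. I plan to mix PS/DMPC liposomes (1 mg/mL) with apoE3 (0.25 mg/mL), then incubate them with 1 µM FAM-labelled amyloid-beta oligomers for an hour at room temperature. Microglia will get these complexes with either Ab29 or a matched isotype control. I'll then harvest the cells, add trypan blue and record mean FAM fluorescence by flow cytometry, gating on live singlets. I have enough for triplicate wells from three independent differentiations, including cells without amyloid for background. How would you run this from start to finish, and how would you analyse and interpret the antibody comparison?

Let's start with what makes a cell green. Amyloid stuck outside could be counted as uptake, but trypan blue quenches accessible fluorescein well, and washing and harvesting remove more. The remainder would have to be substantial and differ between antibodies to mislead us. That is unlikely, and a few wells held on ice will show its size.

Inside the cell, FAM dims in acidic compartments and the peptide is eventually degraded, so we measure retained fluorescence. With a short, equal pulse, this should mostly reduce both arms alike. Antibody Fc regions could also stimulate microglia, but the matched isotype covers the general effect.

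We prepare one batch of complexes per run as you describe, protected from light. As starting conditions, we pretreat evenly plated cells with Ab29 or isotype at about 10 µg/mL for 30 to 60 minutes, then add equal amounts of complex for about two hours at 37 °C with antibody still present. Alongside the no-amyloid and ice wells, we include roughly 10 µM cytochalasin D if cells allow. We wash cold, detach gently and keep the cells on ice, adding trypan blue to about 0.2% at a fixed interval just before each reading. Trypan fluoresces red, so a violet viability dye suits the live-singlet gate. We collect around 10,000 cells per well, alternating treatments.

For analysis, we subtract the mean fluorescence of trypan-treated no-amyloid cells, average the triplicates and calculate an Ab29-to-isotype ratio for each differentiation. We show all three ratios and estimate their confidence interval on the log scale.

The plan is sound. A ratio consistently above one means Ab29 increases internalisation of these amyloid-lipoprotein complexes, and suppression by cytochalasin supports actin-dependent uptake such as phagocytosis. A ratio near one means no detectable effect under these conditions, provided the cells express LILRB2.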